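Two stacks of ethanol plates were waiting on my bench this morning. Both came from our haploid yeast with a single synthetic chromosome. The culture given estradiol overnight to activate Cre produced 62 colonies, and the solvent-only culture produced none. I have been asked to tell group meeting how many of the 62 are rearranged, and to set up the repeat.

It is tempting to say all of them, but the solvent plates establish only that estradiol treatment was needed. They tell me nothing about cells that were treated yet escaped Cre, and those cells are spared the lethal effects of recombination. I should be ready for well under half to be rearranged. Support for that expectation is slim, so for now I have 62 candidates.

To get a number, I will choose colonies regardless of size and use primers on either side of the loxPsym sites, so that inversions are detectable. The fraction showing changes is p. I will also sequence several negatives and use split reads and depth to find the fraction with missed changes, q. My estimate is 62 × [p + (1 − p)q], presented with sample sizes and uncertainty.

For the repeat, I will install the invertible URA3/LEU2 reporter, which makes cells heritably Leu+ when Cre flips it. A switching and viability time course will set the induction. The plates will lack leucine and contain barely enough ethanol to stop the parent. I will genotype those survivors too.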